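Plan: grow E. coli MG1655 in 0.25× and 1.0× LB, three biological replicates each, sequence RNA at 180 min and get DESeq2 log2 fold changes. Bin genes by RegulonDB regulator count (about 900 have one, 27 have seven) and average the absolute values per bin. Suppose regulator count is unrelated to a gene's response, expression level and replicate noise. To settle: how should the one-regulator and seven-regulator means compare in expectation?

The bins are very unequal, 900 genes against 27, so the question is whether size alone could shift a mean. If regulator count is unrelated to response, expression and noise, both bins draw from the same distribution of absolute log2 fold changes. The expected value of a sample mean equals the mean of that distribution, however many genes are drawn. Taking absolute values does turn noise into a positive contribution, but this happens gene by gene, before averaging, and so lifts both bins equally.

Size does affect precision. Treating genes as independent, the standard error of the seven-regulator mean is larger by the square root of 900/27, or roughly sixfold, and shared operons could alter that factor somewhat. Because absolute changes are right-skewed, the small bin will land slightly low a little more often than high, balanced by occasional larger overshoots. None of this moves its expectation.

The one-regulator and seven-regulator means should be equal in expectation, with the seven-regulator mean scattering more widely around that common value.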